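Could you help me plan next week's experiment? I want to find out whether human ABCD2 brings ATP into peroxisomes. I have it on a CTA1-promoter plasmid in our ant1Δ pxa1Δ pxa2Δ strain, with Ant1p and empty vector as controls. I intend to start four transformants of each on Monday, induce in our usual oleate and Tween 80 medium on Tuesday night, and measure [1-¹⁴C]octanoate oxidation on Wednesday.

Change Tuesday's medium to ethanol, leaving out both oleate and Tween 80. They supply oleoyl-CoA, which apparently competes with ATP at ABCD2. Your Ant1p control could work perfectly while ABCD2 gave a false negative. Ethanol leaves enough β-oxidation for your measurement.

**On Monday,** begin at least 24 hours of preculture in selective 0.5% glucose.

**On Tuesday,** transfer to 2% ethanol with 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and supplements, at 28°C. Include parallel flasks with added oleate, since competition is still an inference. These should show a smaller ABCD2 gain.

**On Wednesday,** wash into 9 g/L NaCl at OD600 1. Dilute tenfold into saline with 50 mM MES (pH 6) and 10 µM labelled octanoate. After one sealed hour at 28°C, add perchloric acid and collect CO₂ in NaOH overnight.

**On Thursday,** sum labelled CO₂ and acid-soluble products per hour per cell, and compare with medium-matched vector. Confirm any gain with peroxisomal ATeam, because oxidation also depends on CoA.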